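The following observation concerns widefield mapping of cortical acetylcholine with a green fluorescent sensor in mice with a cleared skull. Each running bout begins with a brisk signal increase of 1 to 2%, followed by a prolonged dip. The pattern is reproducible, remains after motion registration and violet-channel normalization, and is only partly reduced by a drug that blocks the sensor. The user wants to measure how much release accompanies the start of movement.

Possible cause: Part of the waveform may be vascular. Blood attenuates light from any green fluorophore, and through unremoved skull, ordinary GFP can show this brisk increase and dip during running. Normalizing to 405 nm may fail because that light is absorbed and penetrates differently. Incomplete drug block alone cannot identify the source.

Test: Image animals expressing GFP with a distribution like the sensor's, keeping surgery, optics and task unchanged. Include the drug sessions, since drugs can affect vessels. Calculate (F − F0)/F0 from resting fluorescence F0, normalize both groups alike, and overlay regional averages for equally fast bouts. Deflections remaining in GFP estimate the artifact. Flat early and late traces support your normalization.

Remedy: Report sensor minus GFP as an approximate response, with intervals from resampling animals and then bouts. Attribute only a clear excess to acetylcholine. Fitting glass in place of bone should remove most of the spurious increase, but the dip will still need its control. Evidence for this is limited, so check it on your rig.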